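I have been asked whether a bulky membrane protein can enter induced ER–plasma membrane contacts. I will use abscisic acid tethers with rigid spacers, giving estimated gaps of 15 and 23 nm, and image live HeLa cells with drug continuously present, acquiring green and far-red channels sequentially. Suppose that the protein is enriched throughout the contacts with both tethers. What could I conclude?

Bleed-through would be the standard objection, but well-separated labels acquired sequentially make it unlikely.

I am varying the reach of links between two surfaces, which can change more than their separation, probably by letting more links engage. The longer tether should make larger contacts sooner, and after washout they would fade more slowly and level off higher. That would confound a claim that gap width controls the amount recruited or how long it stays.

My question, however, is only whether the protein can get inside. Faster growth or a larger footprint cannot make an excluded protein fill a contact's interior, and with drug always present I measure no recovery. I would conclude that both kinds of contact admit the protein, and report the ordinary colocalization analysis, with the gaps labelled as estimates.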